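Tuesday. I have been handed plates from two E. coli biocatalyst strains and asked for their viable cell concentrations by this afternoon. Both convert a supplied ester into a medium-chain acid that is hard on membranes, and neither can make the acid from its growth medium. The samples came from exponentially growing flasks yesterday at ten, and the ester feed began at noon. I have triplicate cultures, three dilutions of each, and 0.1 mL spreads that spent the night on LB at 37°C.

Most people would count the plates now and convert straight to CFU/mL. Is there any reason for me to wait?

There would be if these cells had been making the acid. Product-stressed bacteria can take around five days to finish appearing as colonies, and one strain may lag well behind its near twin. A single morning's reading could then make a slow survivor look dead, and I would have to keep recounting until both totals settled.

But the samples were drawn two hours before the feed started. With no ester, there was no acid to injure them. These are ordinary growing cells, and the ordinary count applies.

I'll choose plates holding 30–300 colonies and divide each count by 0.1 mL times the dilution, written as a fraction. Then I'll work out the mean and standard deviation across each strain's three cultures. The numbers can go out this afternoon, labelled as pre-feed concentrations so that nobody mistakes them for survival during the conversion.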